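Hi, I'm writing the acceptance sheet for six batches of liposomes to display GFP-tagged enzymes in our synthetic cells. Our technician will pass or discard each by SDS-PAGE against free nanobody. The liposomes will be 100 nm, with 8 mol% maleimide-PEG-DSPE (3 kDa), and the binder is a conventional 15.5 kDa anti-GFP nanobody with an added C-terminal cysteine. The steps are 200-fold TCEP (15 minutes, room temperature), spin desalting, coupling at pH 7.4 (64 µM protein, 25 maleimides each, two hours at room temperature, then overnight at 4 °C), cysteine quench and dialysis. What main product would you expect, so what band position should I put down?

One 3 kDa PEG-lipid on the terminal cysteine gives about 18.5 kDa, and SDS will release that conjugate from the liposome. However, a conventional nanobody also has two framework cysteines joined in a disulfide. That bond is buried and often survives brief reduction, but 200-fold TCEP is about 13 mM at your coupling concentration of protein, and at room temperature some opening is a real risk. Desalting removes the TCEP without restoring the bond, and 25 maleimides per protein leave enough for all three thiols, even if half face inward. Products near 21.5 and 24.5 kDa are therefore possible.

Suppose the technician sees a strong shifted band and little free nanobody. That could be the intended conjugate, but it could also be protein with modified core cysteines, which may no longer bind GFP. PEG-lipids migrate anomalously, so comparison with free nanobody alone cannot reliably count the attachments. Lysine addition is a lesser concern because thiols are strongly favoured at pH 7.4, and a disulfide dimer near 31 kDa would disappear in ordinary reducing sample buffer.

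Conversely, finding nothing at 18.5 kDa need not mean failure, since a good single conjugate may run several kilodaltons higher. Failed coupling would instead leave unshifted protein, or little protein if it escaped during dialysis. A calculated position could thus reject good batches, while accepting any upward shift could pass damaged ones.

I expect the single conjugate to be the main product, but would fix its position with one small coupling before making the six batches. Run your protocol beside a portion reduced with only a few equivalents of TCEP on ice, where the first shifted band should mark the single conjugate. If both give that same dominant band, keep your protocol. If yours gives a higher band or a substantial ladder, adopt the milder reduction. On the sheet, write “one predominant shifted band, nominally 18.5 kDa,” followed by the apparent position measured in that comparison.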